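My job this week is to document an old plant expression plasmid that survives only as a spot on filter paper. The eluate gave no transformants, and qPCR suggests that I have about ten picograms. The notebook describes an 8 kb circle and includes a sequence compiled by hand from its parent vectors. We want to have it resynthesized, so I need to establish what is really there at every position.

I need amplification, but going outward from adjacent primers would copy about 50 bases of the unverified notebook sequence into my answer.

Instead I will use PrimeSTAR GXL with a nonoverlapping, inward-facing pair spanning 130 bp of unique sequence. That looks like a recipe for a tiny fragment alone, yet this enzyme also produces the complete circle plus those 130 bp, at only a small cost in efficiency. Both binding sites then occur inside the product as well as at its ends.

I will try one picogram in 10 µL, with 30 cycles of 10 seconds at 98°C, 15 seconds at 60°C and 2 minutes at 68°C. An outward pair will help show whether this old DNA still supports long PCR. I will keep to GXL because other enzymes have not been compared.

Then I will gel-purify the band near 8.1 kb, sequence it, assemble it, trim the oligos and join the duplicated ends. Reads running beyond each primer's 5′ end will supply its site. Mismatch recovery there is inferred from the layout, so I will confirm it with a flanking amplicon before ordering synthesis.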